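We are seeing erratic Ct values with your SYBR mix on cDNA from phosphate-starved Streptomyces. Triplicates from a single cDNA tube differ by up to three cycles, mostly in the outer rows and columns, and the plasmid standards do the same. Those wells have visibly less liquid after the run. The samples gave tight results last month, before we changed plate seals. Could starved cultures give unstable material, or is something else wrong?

This is almost certainly evaporation through the new plate seals. The affected wells lose liquid, they lie around the edges where seals tend to lift, and the trouble began with the change. Unstable material from starved cultures would not explain disagreement among triplicates from one cDNA tube, or the same behaviour in plasmid standards. Water loss concentrates the salts, primers and dye, altering both amplification and fluorescence.

The simplest fix is to return to your previous seals. If you need to use the new ones, confirm that they are optical qPCR seals suited to your plates, and check whether they are adhesive, pressure-activated or intended for a heat sealer. Pressure-activated films barely feel sticky and need considerable force. Keep the plate rims dry, press firmly with an applicator along every row and column and around the perimeter, and then spin briefly. Check that the heated lid is at its specified temperature, usually about 105 °C, and use a compression pad only if your instrument calls for one.

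To confirm the cause, prepare one bulk reaction mix containing a mid-range plasmid standard and dispense it into corner, edge and centre wells of two plates, one with each seal. Replicates should agree within about 0.3 cycles, with no visible volume loss. Weighing each sealed plate before and after cycling gives a useful additional check, since each milligram lost is about a microlitre.

If both seals leak, look for warped plates, an incorrect plate type or adapter, or uneven lid pressure, which may need servicing. Meanwhile, optical strip caps and 20 µL reactions in the inner wells of a 96-well plate should keep you working.

Please repeat the affected plates rather than dropping the outer wells, because the standard curves were compromised too. Your existing cDNA should be fine if it has been stored frozen, so there is no need to regrow the cultures or replace the mix.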